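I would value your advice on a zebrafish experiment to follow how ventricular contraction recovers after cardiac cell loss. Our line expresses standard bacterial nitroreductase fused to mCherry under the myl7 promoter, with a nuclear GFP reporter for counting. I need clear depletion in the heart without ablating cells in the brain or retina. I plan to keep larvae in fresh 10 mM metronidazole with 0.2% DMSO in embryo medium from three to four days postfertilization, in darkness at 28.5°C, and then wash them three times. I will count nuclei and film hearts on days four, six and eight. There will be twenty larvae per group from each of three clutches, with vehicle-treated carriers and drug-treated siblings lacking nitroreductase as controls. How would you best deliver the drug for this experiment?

Metronidazole in the bath will reach the brain and retina as well as the heart, but it becomes a potent cell poison only where nitroreductase reduces it. In your line, myl7 confines that enzyme to cardiomyocytes, and the toxic product acts essentially within the cells that make it. Your selectivity therefore comes from the transgene. Injecting near the heart would add little, because such a small, permeable molecule would soon diffuse away, and a needle in the pericardium could disturb the very contraction you want to measure.

Will a bath deliver enough? Standard nitroreductase is a fairly inefficient enzyme with this drug, so 10 mM for 24 hours is an appropriate exposure. It is near the range where larvae begin to suffer general toxicity, but that matters most with longer treatment, and lowering the dose would risk leaving too little injury to follow. Your treated siblings without the enzyme will reveal any effect of the drug itself on heartbeat or development, while the vehicle-treated carriers cover the DMSO and the transgene. Fresh solution and darkness take care of degradation by light.

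The timing affects how you read the counts. Damaged cells can go on dying after the washes, and their GFP may linger, so day four may understate the loss. However, you also count on days six and eight, with controls of the same age to show normal growth, and the films measure contraction directly. Three clutches will show whether the response depends on the family, and twenty larvae per group from each should be ample for detecting clear depletion.

I would deliver the drug by whole-larva immersion exactly as you propose, using fresh 10 mM metronidazole in 0.2% DMSO from day three to day four, in darkness, followed by three washes. I am confident that this will confine the ablation to the heart. I am less sure what fraction of cardiomyocytes you will lose, since that depends on expression in your line, but your planned counts will tell you.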